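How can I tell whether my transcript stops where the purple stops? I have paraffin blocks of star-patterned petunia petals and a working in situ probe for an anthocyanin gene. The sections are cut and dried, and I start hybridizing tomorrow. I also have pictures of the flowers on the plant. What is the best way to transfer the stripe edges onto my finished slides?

**Best answer:** Finished slides come from embedding, cutting, dewaxing and hybridizing, and colour can be lost later in that series than you might expect. Snapdragon patterns can survive until dewaxing. That observation is qualitative, so check an unstained petunia section under brightfield today.

If the stripes show, photograph every section before removing its wax. Rephotograph those fields after hybridization and overlay them using veins, ignoring the stripe edges. You then compare the same cells, whereas flower pictures require matching a curved surface to a shrunken slice. Use those pictures if colour is absent or smeared.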